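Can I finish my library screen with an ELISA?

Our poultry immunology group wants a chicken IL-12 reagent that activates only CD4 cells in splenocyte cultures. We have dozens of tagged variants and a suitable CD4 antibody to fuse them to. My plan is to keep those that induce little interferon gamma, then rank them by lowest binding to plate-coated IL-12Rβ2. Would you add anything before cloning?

I would change the ranking assay to binding on live cells. Your ELISA favors variants that cannot engage IL-12Rβ2, including those that remain firmly attached through IL-12Rβ1. Such variants already reach the membrane, so bringing them there with anti-CD4 is unlikely to restore much activity.

Express both chicken receptor chains in a cell line and titrate the unfused variants, detecting their tag by flow. Use wild type to establish saturation and the receptor-negative parent line to subtract background. Recheck promising variants on activated chicken T cells.

Clone those that meet two conditions: cell binding is mostly gone, and high concentrations still produce a signal. The second condition excludes dead protein. Changes at the receptor-facing surface of p40 deserve the first look.

Support for this rule is narrow and comes from mammalian IL-12, so clone an irrelevant-antibody partner for each candidate. Divide its EC50 by that of the CD4 fusion. You want a large ratio on CD4-positive responders and a ratio near one on responders lacking CD4.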